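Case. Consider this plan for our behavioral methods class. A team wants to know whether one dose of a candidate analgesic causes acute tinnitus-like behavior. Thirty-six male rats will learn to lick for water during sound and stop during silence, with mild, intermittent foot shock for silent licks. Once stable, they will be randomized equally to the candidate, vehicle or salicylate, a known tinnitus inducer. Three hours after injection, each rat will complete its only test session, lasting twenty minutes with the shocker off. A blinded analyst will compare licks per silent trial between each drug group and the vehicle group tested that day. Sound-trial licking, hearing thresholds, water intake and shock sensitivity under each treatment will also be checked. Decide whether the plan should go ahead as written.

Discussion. The logic is that a rat hearing a phantom sound will treat silence as safe and keep licking. What else could make an analgesic do that? The obvious possibility is that it blunts the shock, so the rat learns that silent licks cost little. But all training happens before dosing, and no shock is delivered during the test. There is no pain for the drug to blunt while the outcome is being recorded.

Extinction could also raise licking. Suppose twenty minutes contains ten to twenty silent trials. A rat that licks early discovers the absence of punishment sooner, which could amplify an initial difference. However, intermittent shock makes a short unpunished run unsurprising, and the vehicle rats face the same contingency that day. With only one session, this learning cannot accumulate across tests.

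Might the rats learn to treat their tinnitus as the new silence? That would need feedback while the phantom sound was present, and they spend the three hours after injection outside the task. That interval is also within the usual window for salicylate tinnitus, so the positive control should be informative.

Thirst or sedation could shift licking, but water intake and sound-trial licking address those. Hearing loss could blur the distinction between trials, and thresholds are being measured. Reduced fear or poorer recall under the drug is harder to exclude, since either could release licking in silence. Still, nothing stated suggests such an action, and the team is asking about tinnitus-like behavior, which is a suitably limited claim for this assay.

As for numbers, twelve rats per group gives about 80% power for a difference of 1.2 standard deviations. That is reasonable for a pronounced effect of the kind expected from salicylate, although a negative result would leave a mild effect possible. Salicylate will also show whether suppression was too strong, or extinction too fast, for the session to detect anything.

I am reasonably confident that the main competing explanations are either prevented by the timing or already measured. The plan should go ahead as written.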